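Sixteen hours in 0.5% serum is meant to quieten cells before a receptor assay. I read that it can also deplete their own growth factor, FGF2, which is probably why they stop stimulating themselves. Added FGF2 still works, so the false negative looks trustworthy.

Pancreatic slices tell a similar story. On the day they are cut, they answer glucose with less insulin than after a day's rest, probably from passing stress. In both cases, a weakness introduced by preparation gets attributed to the specimen.

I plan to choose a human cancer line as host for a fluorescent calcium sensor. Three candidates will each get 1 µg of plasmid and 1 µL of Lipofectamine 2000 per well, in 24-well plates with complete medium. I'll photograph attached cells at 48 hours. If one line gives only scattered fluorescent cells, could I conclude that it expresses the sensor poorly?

I would be judging an inherent ability straight after a treatment, when cells may still be reacting to that treatment. My equivalent of starving or slicing is adding complexes. The most sensitive line would look least capable, and photographs would miss whatever had floated off. I could reject a good host.

So I couldn't conclude that yet. Lipofection can kill largely through caspase-dependent apoptosis, and preventing this can lift both survival and the positive fraction. I can't omit delivery as I could starvation, and waiting won't reverse death. I'll give triplicate wells 100 µM Q-VD-OPh, a pan-caspase inhibitor, from 20 minutes before the complexes until readout, beside DMSO and untransfected controls. Then I'll pool floating and attached cells, stain for viability, and rank the lines by live fluorescent yield.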